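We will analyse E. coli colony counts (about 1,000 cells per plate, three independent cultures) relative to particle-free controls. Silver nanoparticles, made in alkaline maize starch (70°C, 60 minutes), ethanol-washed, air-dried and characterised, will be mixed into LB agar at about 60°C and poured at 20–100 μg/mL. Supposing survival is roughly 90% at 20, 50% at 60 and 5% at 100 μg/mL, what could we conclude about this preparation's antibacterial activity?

We would conclude that this preparation inhibits E. coli colony formation in a dose-dependent way, halving it at about 60 μg/mL and reducing it by about 95%, or 1.3 log units, at 100 μg/mL in LB agar.

With about 1,000 colonies on control plates, the three doses would leave roughly 900, 500 and 50. The two larger reductions far exceed ordinary counting and plating variation. The 10% fall at 20 μg/mL is comparable to that variation, so we would count it as an effect only if the replicates support it. Each culture will be normalised to its own control, and we will report the mean and spread of the three.

Carry-over from the synthesis could explain the result only if enough alkali or ethanol reached the plates to hinder growth. Washing removes most of the alkali, drying removes the ethanol, and the highest dose adds just 0.1 mg of solid per mL of medium. Traces within that amount would barely shift the pH of LB, and residual starch is not antibacterial. Brief mixing at 60°C is also milder than the heating used to make the particles. We can therefore attribute the inhibition to the silver preparation, including the ions it releases.

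Because colonies remain at the top dose, the concentration that fully prevents growth lies above 100 μg/mL, and extending the series to roughly 150 and 200 μg/mL would be the way to locate it. The cells stay in contact with silver throughout incubation, so survival here means the ability to form a colony, without distinguishing killing from sustained arrest. We will report clear antibacterial activity, with a half-inhibitory concentration near 60 μg/mL under these conditions.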